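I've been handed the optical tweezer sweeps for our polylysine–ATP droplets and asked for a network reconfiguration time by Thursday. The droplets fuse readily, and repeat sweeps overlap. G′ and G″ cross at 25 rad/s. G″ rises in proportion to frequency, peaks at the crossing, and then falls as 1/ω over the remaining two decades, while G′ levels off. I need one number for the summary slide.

Can I simply invert the crossing? That would mislead me if a fast conformational mode had more than about a quarter of the slow mode's viscosity, because the answer would then sit nearer the fast time. Such a mode would leave a shoulder, another peak or an upturn in G″. Mine peaks once, right at the crossing, and falls away as a single Maxwell mode should. The usual estimate therefore holds, and a second component would add nothing. I'll report τ = 1/ωx = 1/(25 rad/s), which is 40 ms.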